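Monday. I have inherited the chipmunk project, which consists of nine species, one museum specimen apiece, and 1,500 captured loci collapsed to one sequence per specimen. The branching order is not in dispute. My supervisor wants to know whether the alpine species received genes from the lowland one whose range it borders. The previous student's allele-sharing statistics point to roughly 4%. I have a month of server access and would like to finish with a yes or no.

First I must queue bpp on all nine species, both with and without the major gene flow elsewhere in the tree. I'll fix the topology and halve the loci at random, which cuts cost and gives me replicates.

That means finding those other events, ancestral ones included. Triplet summary tests miss exchange between sisters, so I'll fit candidates directly, both ways, with `thetamodel = linked-msci`. While waiting, I'll run different triplets, plus five-species sets covering those lineages, again with the events in and out.

Why not stop at three species? From one sequence each, a 4% signal can look conclusive under one setup and disappear under another. Matching triplets wouldn't protect me, and simulating my reduced model can't reveal what it leaves out.

Every run gets a row showing the introgression probability φ, its interval and each direction's Bayes factor. Under a uniform prior, that is ε divided by the fraction of posterior samples below ε, for ε=0.01 and 0.001.

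"Yes" requires values above 100 throughout. This behaviour is little studied, and even nine species could mislead, so disagreement means "unresolved".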